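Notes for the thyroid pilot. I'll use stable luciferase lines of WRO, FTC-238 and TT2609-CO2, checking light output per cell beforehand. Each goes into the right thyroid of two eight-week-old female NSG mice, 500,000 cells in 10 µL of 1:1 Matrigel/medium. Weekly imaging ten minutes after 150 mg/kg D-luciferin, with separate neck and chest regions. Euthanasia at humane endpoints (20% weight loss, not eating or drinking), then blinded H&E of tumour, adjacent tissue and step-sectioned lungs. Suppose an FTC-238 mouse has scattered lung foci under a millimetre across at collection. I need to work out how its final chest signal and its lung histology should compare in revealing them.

Histology should reveal the foci more reliably, while the final chest signal may be raised but diffuse, or indistinguishable from background. Small deposits emit modest light, the chest wall and blood attenuate it, and scatter from the much brighter neck tumour can spill into the chest region. Step sections resolve individual foci, provided the spacing is finer than their diameter.

An early humane endpoint from neck compression could leave too little time for metastasis, but this mouse already has foci, and both readouts are taken at about the same time, so the comparison holds. I'll shield the neck for the final chest image and score lung involvement from the H&E.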